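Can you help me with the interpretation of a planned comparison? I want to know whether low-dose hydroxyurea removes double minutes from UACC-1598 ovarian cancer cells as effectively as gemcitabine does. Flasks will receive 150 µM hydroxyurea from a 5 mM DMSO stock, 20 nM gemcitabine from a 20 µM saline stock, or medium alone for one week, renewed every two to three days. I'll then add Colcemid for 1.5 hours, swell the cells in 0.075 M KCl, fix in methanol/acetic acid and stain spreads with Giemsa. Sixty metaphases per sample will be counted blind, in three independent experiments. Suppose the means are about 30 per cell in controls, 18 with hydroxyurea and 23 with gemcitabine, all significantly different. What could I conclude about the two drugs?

Let's follow what actually goes into each flask. Gemcitabine is diluted from 20 µM to 20 nM, so we add 0.1% saline, which is negligible. Hydroxyurea is diluted from 5 mM to 150 µM, only about 33-fold, so we also add 3% DMSO. That is roughly 0.4 M solvent, maintained for a week, and neither of the other groups receives any.

Is that enough to matter? We usually keep DMSO near 0.1%. At 3% it commonly slows proliferation, alters chromatin and differentiation, and can kill cells. DMSO can also promote loss of extrachromosomal amplified DNA in some tumour lines. Since double minute numbers depend on replication, segregation and which cells keep dividing, the solvent acts on the very processes we are measuring. Hydroxyurea's apparent advantage is only five double minutes per cell, and its whole effect is twelve. A solvent contribution of five is quite plausible, although we cannot tell its size or even be sure of its direction from these groups.

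What about the harvest? Colcemid, hypotonic swelling and fixation can affect spread quality and lose small elements, but all groups receive them, and 1.5 hours of Colcemid is too brief for much biological elimination. They are unlikely to create these differences, though our counts describe only cells still reaching mitosis.

We could therefore conclude that gemcitabine lowers the count by about 23%, and that hydroxyurea plus 3% DMSO lowers it by 40%. We could not conclude that hydroxyurea matches or beats gemcitabine, or attribute that 40% to hydroxyurea itself. Hydroxyurea dissolves readily in water, so we should make a fresh, sterile 150 mM aqueous stock, dilute it 1:1000 and match the vehicle across groups. If we have already run the experiment, a comparison with 3% DMSO alone would estimate the solvent effect, but ranking the drugs at these doses needs the aqueous repeat.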